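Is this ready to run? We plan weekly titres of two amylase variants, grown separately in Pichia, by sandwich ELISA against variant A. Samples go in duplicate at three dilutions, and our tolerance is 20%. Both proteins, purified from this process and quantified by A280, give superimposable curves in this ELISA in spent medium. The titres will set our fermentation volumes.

Whenever one reference serves for two forms, I ask whether the method counts them equally, since a poorly recognised form gets reported as scarce. Repeat-finding programs, for example, can understate a genome's repetitive DNA because long tandem arrays fall outside their searches. With sandwich ELISAs, the error can be about fourfold even when each antibody binds both variants well, possibly because capture changes how the other epitope is presented. That would distort your volumes.

It can only happen if equal amounts give unequal signals in the assembled assay. Your superimposable curves show that they give equal signals, using independently measured protein from the right process in the right matrix. That establishes more than parallel curves or affinities could.

Go ahead as written, and read both variants against A.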